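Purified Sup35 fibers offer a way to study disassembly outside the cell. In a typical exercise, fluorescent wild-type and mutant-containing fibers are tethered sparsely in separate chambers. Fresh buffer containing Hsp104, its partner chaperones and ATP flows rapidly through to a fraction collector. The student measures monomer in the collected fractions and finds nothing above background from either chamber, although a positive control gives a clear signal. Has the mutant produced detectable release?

It has not. An unchanged soluble signal can hide release when monomer remains beside aggregates that capture it, as in weak [PSI+] cells after translation stops. There, one compares the mutant with the declining wild-type pool and checks that Hsp104 inhibition restores the decline.

Here, rapid flow carries monomer away from the sparse fibers, and there is no standing pool for them to deplete. Read the fractions directly. Subtract the buffer blank, sum the monomer collected, and divide by the starting fiber protein. Report release as below the detection limit for both preparations.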